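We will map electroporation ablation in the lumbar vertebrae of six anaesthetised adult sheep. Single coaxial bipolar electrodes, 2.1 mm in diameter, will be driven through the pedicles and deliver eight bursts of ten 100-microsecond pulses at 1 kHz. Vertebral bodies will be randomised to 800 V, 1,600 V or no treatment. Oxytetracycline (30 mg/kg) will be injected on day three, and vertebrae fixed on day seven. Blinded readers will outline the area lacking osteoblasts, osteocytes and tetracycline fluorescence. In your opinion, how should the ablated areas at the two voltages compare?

Irreversible electroporation kills cells wherever the local field exceeds a threshold for the pulse protocol. The field is strongest beside the electrode and falls with distance, so doubling the voltage roughly doubles it at each point and pushes the lethal boundary outward. Bone within that boundary should lose its cells and fail to take up tetracycline on day three.

Driving in the electrode also injures bone, which could be mistaken for ablation. However, that damage should be confined to the 2.1 mm track and a thin rim, roughly a millimetre or less, whereas these voltages should ablate for several millimetres. Both voltage groups also receive the same insertion, so it could add a little to the absolute areas but would not create a difference between them.

The 1,600 V vertebrae should therefore show clearly larger ablated areas than the 800 V vertebrae, with viable, fluorescent bone beyond the margins and no comparable zone in untreated vertebrae. The exact ratio will depend on electrode geometry and bone conductivity, so it need not be twofold.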